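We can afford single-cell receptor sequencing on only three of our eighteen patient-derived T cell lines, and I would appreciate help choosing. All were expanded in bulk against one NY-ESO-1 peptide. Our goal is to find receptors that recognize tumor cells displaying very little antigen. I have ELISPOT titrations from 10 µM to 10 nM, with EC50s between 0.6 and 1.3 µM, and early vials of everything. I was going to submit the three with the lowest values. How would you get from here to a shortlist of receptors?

A bulk line's EC50 reflects most of its responding cells, whereas the receptors you want may belong to a small minority. Those cells keep producing spots after the others fall silent, yet scarcely alter the midpoint. Your best receptor could therefore be in the line you currently rank last. I would retitrate before paying for sequencing.

1. Recover the early vials, expand them equally and check that their specific-cell frequencies are close.
2. Test half-log steps from 10 µM to 10 nM, followed by 1 nM, 100 pM and 10 pM. These added doses matter most. Keep going if any line responds at the last one.
3. Seed roughly 30,000 cells per well in duplicate, with several peptide-free controls. Adjust the number so that a few percent of the peak response is countable.
4. Commit beforehand to ranking by the last positive dilution. Call a dose positive when its uncorrected count reaches twice background, exceeds it by about five spots and follows positive higher doses. Lines that never turn negative share first place. Keep EC50 as supporting information.
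5. Make sure the leaders are not merely the biggest responders or those with the cleanest controls. A twofold larger response can buy a twofold lower endpoint. Normalize each curve to its own peak, and favor lines that retain a low-dose shoulder.
6. Retest the leaders. Where a tetramer is available, seek agreement from the lowest concentration that stains double the number of cells stained by a control tetramer.
7. Submit the three lines with the most convincing reproducible tails. Sort cells activated by a dose within the tail, since simply taking the most abundant sequences would return you to the majority.
8. Express the candidate receptors individually. EC50 is then a suitable ranking, because each culture carries one candidate.

The evidence behind this ranking is sparse, and peptide sensitivity does not guarantee tumor recognition, so test the finalists against HLA-matched tumor cells. If no line shows a tail, your original selection is reasonable.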